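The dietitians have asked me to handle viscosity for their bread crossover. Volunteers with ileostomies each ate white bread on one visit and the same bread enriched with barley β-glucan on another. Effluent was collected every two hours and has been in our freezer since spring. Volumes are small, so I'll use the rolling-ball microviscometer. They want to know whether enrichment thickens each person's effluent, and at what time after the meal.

The freezer is the detail that matters most. After freezing and thawing, β-glucan can lose practically all its apparent thickening power, probably through aggregation. Using people as their own controls won't protect me, because both visits could simply look watery. I need readings with and without heating.

I'll thaw and mix each specimen, save a little whole, and spin the rest at 12,000 × g for 10 minutes. Each supernatant goes into two vials. One remains unheated, while the other is sealed, kept at 80°C for 10 minutes, mixed and cooled. White-bread specimens get exactly the same treatment. Heat may about double their viscosity, and I mustn't credit that rise to barley.

I'll measure everything at 20°C and enter the densities. Some heated vials could be over a hundred times thicker, so I need a suitable ball and capillary. The ball's speed affects shear rate, which I'll match as closely as possible by adjusting the tilt. If I can't, I'll borrow a rheometer.

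For each person and time point, I'll calculate heated enriched minus heated white. I'll model log viscosity with a term for volunteer and show the unheated results alongside.

Before committing the collection, I'll try heating some saved whole effluent ahead of the spin, in case aggregates are ending up in the pellet. That could also release polymer that was never dissolved in the intestine, so I'll compare both orders and use one throughout. Lichenase should thin a heated, cooled aliquot if β-glucan, rather than bread starch, is responsible.

The evidence for heating is limited, and I can't assume it recreates the original fluid. I'll request a few fresh specimens, read them immediately and after freezing, with and without heat, and calculate stored-to-fresh ratios. My report will call the heated results recoverable thickening capacity of the supernatant.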